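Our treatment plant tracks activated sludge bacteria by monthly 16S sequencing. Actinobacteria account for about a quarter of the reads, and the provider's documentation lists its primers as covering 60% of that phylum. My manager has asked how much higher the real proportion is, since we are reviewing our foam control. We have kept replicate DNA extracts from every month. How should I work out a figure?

Amplicon percentages arise from templates competing in one reaction: each group's starting share is multiplied by its amplification, and the products are rescaled to 100%. The provider's 60% merely counts acceptable matches in a database. Your resident Actinobacteria could amplify better than their neighbours, so the true proportion might be lower than a quarter.

Measure it in the archived extracts. Quantify Actinobacteria, the other abundant groups and all bacteria by qPCR against plasmid curves, confirming good efficiencies and clean melts. Divide group copies by bacterial copies and set that beside the sequencing result. A reads-to-qPCR ratio consistently over one suggests inflation, while one consistently under suggests loss. Use the replicates to judge what is noise.

Ask the provider for both position-weighted scores and straight mismatch totals. The totals may follow sequencing more closely, but that is tentative, so compare each with your measurements.

Give your manager both estimates as shares of gene copies, without scaling for coverage. If the difference would change foam control, get shotgun data first, because qPCR primers can also mislead.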